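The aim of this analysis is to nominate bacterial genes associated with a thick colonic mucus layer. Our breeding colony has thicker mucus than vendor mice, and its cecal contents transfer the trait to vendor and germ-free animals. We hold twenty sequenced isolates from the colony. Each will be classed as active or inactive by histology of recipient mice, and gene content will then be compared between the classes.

The usual first choice would be to classify isolates in germ-free or vendor mice. However, both may lack partners that whole contents supplied, so active isolates could be mislabeled, corrupting the gene comparison. We will instead add each isolate to breeding-colony mice after an antibiotic has durably abolished the trait while sparing some residents. Labels will rest on (isolate − antibiotic-only) / (untreated − antibiotic-only), with both controls drawn from that colony. As evidence for this design is limited, we will first verify that pooled isolates restore thickness.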